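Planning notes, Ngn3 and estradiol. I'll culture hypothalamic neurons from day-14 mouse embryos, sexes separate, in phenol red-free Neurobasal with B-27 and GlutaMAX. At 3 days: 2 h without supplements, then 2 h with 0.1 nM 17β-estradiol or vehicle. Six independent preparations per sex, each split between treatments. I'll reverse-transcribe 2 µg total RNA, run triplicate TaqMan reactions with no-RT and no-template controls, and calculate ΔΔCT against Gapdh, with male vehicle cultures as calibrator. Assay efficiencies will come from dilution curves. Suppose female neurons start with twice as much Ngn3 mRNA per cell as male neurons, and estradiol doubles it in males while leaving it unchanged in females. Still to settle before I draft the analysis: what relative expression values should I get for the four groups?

Expected relative expression is about 1 for male vehicle, 2 for male estradiol, 2 for female vehicle and 2 for female estradiol. With efficiencies near 100%, the corresponding ΔΔCT values are 0, −1, −1 and −1.

All four groups share the male vehicle calibrator. Females start at twice that level and stay there, while estradiol brings males up to the same level. Each doubling brings the Ngn3 signal about one cycle earlier relative to Gapdh.

These values match the per-cell ratios provided Gapdh per cell is comparable across groups. Could estradiol raise Gapdh enough to hide the male response? That would require nearly doubling an abundant, long-lived transcript in only 2 h at 0.1 nM, which is implausible. Nor is there reason to expect a sex difference in Gapdh approaching twofold in identically cultured neurons. Supplement withdrawal is shared by all groups, so Gapdh is a reasonable reference here.

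For the analysis, I'll average the technical triplicates and run statistics on ΔCT, with six preparations per sex. Sex is a between-preparation factor and treatment is paired within each preparation. The key test is the sex-by-treatment interaction, with a predicted estradiol effect of −1 cycle in males and zero in females. I'll plot geometric mean fold changes with confidence intervals, using efficiency-corrected ratios if the dilution curves call for them. The means should scatter around 1, 2, 2 and 2.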